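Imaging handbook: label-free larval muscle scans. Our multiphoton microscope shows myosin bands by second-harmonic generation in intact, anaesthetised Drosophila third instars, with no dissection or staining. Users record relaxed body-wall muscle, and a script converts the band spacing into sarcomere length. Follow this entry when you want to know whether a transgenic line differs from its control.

Band spacing tends to increase with larval size, even within the third instar. Simply averaging the script's output can therefore make a small line look abnormal.

1. Mount similarly sized larvae without Tubby, because that marker shortens sarcomeres. Keep mounting consistent to avoid unequal stretch.
2. Capture the same muscle, such as VL3, from end to end. A zoomed patch cannot supply fibre length.
3. Graph spacing against fibre length for each line in pilot scans. Laboratories have had mixed results, so verify the trend here.
4. **Set one fibre-length window for both lines in advance.** This is your main protection against size bias. Try 400–500 µm, shifting it to the overlap, since intact and pinned muscles may differ.
5. Compare per-animal averages of accepted fibres and record exclusions. Check fibre-length balance, because groups can occupy opposite ends of a window.
6. If the transgene itself changes fibre length, add unfiltered results and body mass, since filtering could hide its effect.
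7. Record crawling before anaesthesia, because less active muscle can have longer sarcomeres.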